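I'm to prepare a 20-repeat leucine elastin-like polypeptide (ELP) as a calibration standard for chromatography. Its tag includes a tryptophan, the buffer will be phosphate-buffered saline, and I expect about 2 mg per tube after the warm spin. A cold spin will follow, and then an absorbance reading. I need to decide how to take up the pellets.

The obvious worry is that ELPs barely absorb at 280 nm, but the tryptophan takes care of that.

What bothers me more is throwing away a pellet on the assumption that my product has left it. Any cleanup steals whatever part of the target behaves like the waste. Filtering wound fluid in urea alone loses small peptides, probably because they stick to retained proteins or the filter. For me, lingering aggregates would sediment with the debris, leaving too little standard and a false impression of weak expression.

Shortness is no protection. Short, hydrophobic ELPs can remain aggregated well below the temperature where they assembled, even though longer ones dissolve. Reports conflict, so I'll test mine.

I'll keep warming brief and move the pellets straight to ice, since even the bench may be above the transition. Each gets 6 mL of ice-cold buffer, keeping it under 0.4 mg/mL, then 30 minutes of bath sonication on ice. I'll spin an aliquot and run both fractions on a gel, sonicating the rest further if the pellet contains ELP.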